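The conditions that let me observe something may also set the value I observe. I've been reading about electrical oscillations in degenerating mouse retinas. Under urethane anaesthesia they give a beautifully sharp spectral peak, but the drug has also slowed them, by an unknown route. The general point is that a clearer signal can come from an altered system.

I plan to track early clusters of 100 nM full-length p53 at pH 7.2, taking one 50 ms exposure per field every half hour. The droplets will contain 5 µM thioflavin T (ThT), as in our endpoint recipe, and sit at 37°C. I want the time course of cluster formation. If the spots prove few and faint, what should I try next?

My instinct would be more dye, but this visual aid bathes the protein as it assembles. Judging such an additive by signal quality alone tells me nothing about what it does to the process.

ThT stands where urethane does, and cluster formation where the rhythm does, though only the pattern is shared. For p53, 10 µM ThT already suppresses aggregation, probably by binding assembling species. Raising the dose would cost me the clusters I'm looking for, and I can't assume that 5 µM is harmless.

The retinal remedy is another anaesthetic, but I can just use less dye: 1 µM reveals individual aggregates without significant disturbance. I'll drop to that, average about 50 frames, and bandpass filter. I'll also grow samples at 0, 0.5, 1 and 5 µM, equalise the dye at the end, and retain the lowest workable dose whose counts match growth without it.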